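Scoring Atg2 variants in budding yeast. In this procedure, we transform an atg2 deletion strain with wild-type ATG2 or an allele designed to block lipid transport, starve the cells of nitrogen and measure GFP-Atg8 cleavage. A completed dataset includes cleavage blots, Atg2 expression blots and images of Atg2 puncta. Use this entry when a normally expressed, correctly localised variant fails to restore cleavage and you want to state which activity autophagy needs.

1. Look for tethering measurements on that exact allele. Limited in vitro evidence from ATG2A suggests that transfer mutations can also weaken tethering, and puncta do not demonstrate attachment to a second membrane.
2. If none exist, titrate purified variant and wild type, measuring fluorescent liposome capture by membrane-coated beads against a protein-free blank. Saturating doses can conceal defects.
3. Assay transfer under matching conditions. Alone, this is ambiguous, because weak tethering also slows transfer.
4. Conclude that transfer is required only if it is lost while tethering survives. Otherwise, record both explanations as open.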